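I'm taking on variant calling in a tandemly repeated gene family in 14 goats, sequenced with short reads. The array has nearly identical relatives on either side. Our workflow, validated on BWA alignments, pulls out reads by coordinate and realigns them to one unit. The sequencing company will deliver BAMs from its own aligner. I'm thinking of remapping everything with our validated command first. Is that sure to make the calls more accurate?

The step that matters is remapping every read to the whole goat genome before extraction, with our validated aligner, version, options and reference. Otherwise the company's pipeline decides which reads fall inside my coordinates, and realigning to one unit cannot bring back any it placed elsewhere.

But no, a gain isn't certain. The loss of accuracy is known in human short-read exomes at LPA KIV-2, where Sentieon alignments feed a workflow developed on BWA. In these goats it is a risk, and the company's alignments might serve just as well. I shouldn't promise an improvement of any size or claim that BWA is the better aligner. What remapping does give me is the kind of input our workflow was validated on.

I could process some animals both ways and compare extracted reads, calls and variant fractions. Agreement would only show consistency, though. To claim better accuracy I'd need independent data, such as repeat-specific amplicons.

Fourteen whole-genome alignments are affordable, so I'll remap all of them and then extract.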